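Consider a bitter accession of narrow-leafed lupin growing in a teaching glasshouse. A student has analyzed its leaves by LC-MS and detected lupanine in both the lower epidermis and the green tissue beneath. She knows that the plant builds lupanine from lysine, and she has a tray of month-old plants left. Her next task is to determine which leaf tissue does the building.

The order of operations matters most: label the intact leaf, and dissect it afterward. Incubating each tissue alone is tempting because it prevents exchange between them. However, isolated lupin epidermis loses nearly all its alkaloids in about six hours and can seem to make none. Comparing unlabeled lupanine before and after incubation exposes this loss. Its cause is uncertain, so assaying the medium is no sure remedy.

1. Detach leaves and supply 5 mM ¹³C₆,¹⁵N₂-L-lysine in water continuously through the petiole, under normal growth conditions. Controls receive unlabeled lysine.
2. Collect three or more leaves at each of 0, 6, 10, 18 and 24 hours. Keep the early times, since lupanine spreads from its source.
3. Peel the lower epidermis as each leaf is collected. Immediately freeze peel and remainder separately in liquid nitrogen.
4. The remainder retains the upper epidermis. For mesophyll with some veins, fix a piece to a slide, upper face down, freeze it on dry ice and scrape the exposed tissue away.
5. Measure unlabeled and fully labeled lupanine at m/z 249.196 and 266.240. Measure labeled lysine too, using its deaminated fragment if necessary. Normalize to tissue mass and an internal standard.
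6. Plot labeled lupanine and percent labeling, 100 × labeled / (labeled + unlabeled), against time. A source tends to lead in both, although a large existing pool lowers the percentage. Check that a lead does not merely follow a greater lysine supply.
7. Test the assignment independently, because rapid import can mimic synthesis. Measure lysine decarboxylase and copper amine oxidase transcripts in fresh fractions, or locate labeled lupanine by mass spectrometry imaging at 6 and 10 hours.

Expect the lower epidermis to lead, but verify this in each accession, as the supporting evidence is narrow. Alkaloids downstream of lupanine may need more than a day of feeding.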